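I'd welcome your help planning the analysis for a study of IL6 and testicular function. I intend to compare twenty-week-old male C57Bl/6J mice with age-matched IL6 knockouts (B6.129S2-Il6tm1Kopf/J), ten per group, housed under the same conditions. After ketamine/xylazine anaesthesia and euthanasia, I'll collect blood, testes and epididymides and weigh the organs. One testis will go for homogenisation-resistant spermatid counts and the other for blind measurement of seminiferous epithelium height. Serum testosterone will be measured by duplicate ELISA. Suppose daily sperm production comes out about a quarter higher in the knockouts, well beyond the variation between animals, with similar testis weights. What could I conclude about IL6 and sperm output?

My first question is whether these knockouts really lack IL6. The allele disrupts an early coding exon and is an established functional null. Residual activity would have to be substantial to undermine the comparison, and it would tend to shrink a difference, so I see no reason to blame it for a 25% increase.

Next I want to check that the count and the weights can both be right. A mouse testis weighs roughly 100 mg and contains on the order of 20 million resistant spermatids. Dividing by the usual 4.84 days gives about four million sperm a day. A quarter more means roughly five million extra spermatids, whose condensed heads weigh very little. Their cytoplasm and any extra precursors might add several milligrams, which could sit within ordinary weight variation, so similar weights are no contradiction. The divisor does assume equal timing in both genotypes. The knockouts would need to linger about 1.2 days longer in those stages to explain everything, and spermatogenic timing is tightly controlled. Delayed release is possible but less likely, and I can look for retained spermatids in the sections already planned.

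I also wonder about the 129-derived DNA remaining around the targeted gene, and about separate breeding colonies. This line is extensively backcrossed to C57BL/6J, making that an appropriate control. A background effect of this size is less likely than an effect of the deletion, although littermates would strengthen the attribution.

I would conclude that lifelong IL6 deficiency is associated with about 25% higher daily sperm production at twenty weeks, supporting a restraining role for IL6. I would report production both per testis and per gram, since similar weights imply greater output per unit of tissue. The result would not establish better fertility, or whether IL6 acts within the testis or through hormonal and metabolic changes.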